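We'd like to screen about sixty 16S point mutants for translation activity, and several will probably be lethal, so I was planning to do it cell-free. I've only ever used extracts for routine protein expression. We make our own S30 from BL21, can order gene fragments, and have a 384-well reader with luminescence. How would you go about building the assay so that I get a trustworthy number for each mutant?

I'd use iSAT, the Jewett lab's system that transcribes rRNA, assembles ribosomes and translates a reporter in one reaction. It uses ribosome-free extract, since the native ribosomes in your S30 would swamp the mutants.

1. Clone your fragments into a T7-driven rrnB operon and sequence each whole plasmid. Propagate in a strain without T7 polymerase to limit toxicity, and purify them all identically, free of RNase.
2. Ultracentrifuge your S30 to make S150, following the published iSAT protocol, and acid-extract total ribosomal proteins (TP70) from the pelleted ribosomes. MRE600 is the usual strain because it's low in RNase I, so switch if BL21 performs poorly. Make one batch for the whole screen.
3. Optimise with wild type. Start with 10 to 15 µL at 37 °C, about 4 nM each of operon and luciferase plasmids, 0.2 to 0.3 µM TP70, T7 polymerase and the published energy mix. Titrate magnesium from about 6 to 16 mM, and aim for at least 50 times the no-operon background.
4. Run a time course and choose an endpoint while the signal is still rising. Read in white plates, keeping bright wells away from dim ones.
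5. Put wild type, no operon and a known inactive decoding mutant, such as A1492C, on every plate. Run randomised triplicates on three days, using two independent DNA preps.
6. Subtract background and report each mutant as a fraction of that plate's wild type, with error calculated across days. Call anything indistinguishable from the inactive control below detection.

The number combines assembly and translation, so follow up weak mutants with an RNA gel and a sucrose gradient. Mixing mutant and wild-type plasmids will expose an inhibitory DNA prep.

If you lack an ultracentrifuge, use inducible orthogonal 16S with a matching reporter in cells. Most lethal mutations are tolerated because native ribosomes support growth, and it's quicker to establish, though unsuitable for mutations in the anti-Shine-Dalgarno itself.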